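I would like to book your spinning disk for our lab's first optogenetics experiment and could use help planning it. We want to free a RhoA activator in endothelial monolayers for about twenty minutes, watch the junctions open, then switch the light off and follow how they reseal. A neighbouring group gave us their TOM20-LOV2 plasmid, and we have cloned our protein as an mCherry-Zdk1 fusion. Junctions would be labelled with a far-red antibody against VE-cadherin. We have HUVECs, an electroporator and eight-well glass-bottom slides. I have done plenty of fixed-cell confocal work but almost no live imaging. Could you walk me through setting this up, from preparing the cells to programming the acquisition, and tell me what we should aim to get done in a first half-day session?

Aim first to show recapture after a full twenty-minute release, then try one junction run. Plain TOM20-LOV2 can aggregate and recapture poorly, which could keep junctions open. Confirm the booking with facility staff, requesting 37°C, CO2 and autofocus.

Two days ahead, electroporate anchor and cargo at about 4:1 and seed near confluence on fibronectin, including anchor-only and, ideally, mCherry-Zdk1 plus anchor controls. Ask which LOV2 variant you have, since recovery speeds differ. Label for 20 minutes with non-blocking VE-cadherin antibody, wash, and keep slides in foil.

At 40x, find mitochondrial mCherry using 561 nm, avoiding white light. Try 200 ms, low-power 488 nm pulses every five seconds. Expect release within seconds, but allow 30 minutes for recapture.

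Then image mCherry and far-red every minute for 10 minutes dark, 20 pulsed and 60 recovering, plus an unlit control. If cargo starts diffuse, choose dimmer cells or increase anchor.

If your cargo returns poorly, try inserting moxBFP flanked by coiled-coil linkers between TOM20 and LOV2. Even then, record twice the cells you need, score resealing only where cargo returns, and report exclusions.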